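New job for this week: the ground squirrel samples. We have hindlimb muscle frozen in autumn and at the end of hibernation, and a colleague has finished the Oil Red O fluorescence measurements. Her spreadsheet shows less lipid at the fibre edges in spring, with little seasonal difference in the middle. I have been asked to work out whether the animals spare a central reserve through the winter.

A quick write-up would announce a protected central reserve when the stain may simply have failed to register its decline. Oil Red O favours the periphery, perhaps because it picks up membrane lipid there and its background swamps droplets elsewhere. It can leave the middle looking unchanged where BODIPY 493/503 shows a loss as large as at the edge. No p-value from this spreadsheet can tell those explanations apart.

What I need most is a second measurement on the same muscles. I will cut neighbouring sections for the two dyes, particularly as the warning comes from scant human data and may not carry over to hibernators.

At the bench, autumn and spring will share every slide. Fixation and the fibre type and laminin labels come first, followed by BODIPY for 20 minutes under cover. I will stain only what I can image within a day, because waiting can cost droplet counts even when area looks stable. I will use the 488 nm line and write down the detector range. The 570–650 nm setting is far from the green peak, but is said to be more specific for triglyceride.

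At the computer, I will draw the boundary 2 µm inside the outline and again at 5 µm, leaving thresholds unchanged between seasons. Each compartment gets a content value, 100 × stained area / compartment area, plus droplet density and size. I will start from 13 fibres per type per animal and resample a larger pilot repeatedly to see whether that suffices. Matched fibres on serial sections will give my measurement noise, 100 × SD / mean, which the seasonal difference has to beat. The deciding test is region by season.

If BODIPY shows the middle emptying equally, the reserve idea goes. If the middle holds, I would still like electron microscopy, since BODIPY could mislead too. For now, I can report weaker edge staining in spring, with the caveat that we may be missing central depletion.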